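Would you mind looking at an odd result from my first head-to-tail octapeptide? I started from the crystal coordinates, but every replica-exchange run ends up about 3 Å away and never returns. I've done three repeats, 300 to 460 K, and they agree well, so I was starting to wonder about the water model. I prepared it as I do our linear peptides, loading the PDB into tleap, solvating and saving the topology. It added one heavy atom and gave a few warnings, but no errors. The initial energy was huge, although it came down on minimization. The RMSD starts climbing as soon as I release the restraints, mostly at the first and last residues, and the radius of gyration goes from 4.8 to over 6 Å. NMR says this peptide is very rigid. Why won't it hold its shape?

Your ring is almost certainly open in the topology. By default, tleap treats the first and last residues as charged termini, so the added heavy atom would be the C-terminal OXT. Its clash with the N-terminus explains the huge initial energy, and the unbonded ends separate once you release the restraints.

To confirm, look for OXT on residue 8 and H1, H2 and H3 on residue 1. The distance between C of residue 8 and N of residue 1 should stay near 1.33 Å in a closed ring.

Rebuild from the crystal coordinates, removing any terminal extras. After sourcing the force field, run clearPdbResMap before loadPdb to prevent terminal residue assignment. Then, for a unit called mol, use "bond mol.1.N mol.8.C" before solvating. Check that no heavy atoms are added, read the warnings, and verify the bond in ParmEd.

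Run a few nanoseconds at 300 K before repeating the replica exchange, and watch the omega angles in the hot replicas for cis/trans flips. The existing runs describe the linear peptide, so they can't be reused. Leave the water model alone for now. If the closed ring still drifts and never returns, try a hotter ladder, since repeats can agree by getting stuck behind the same backbone torsion barrier. Then compare it with your NOEs and couplings before trying another force field, such as RSFF2.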